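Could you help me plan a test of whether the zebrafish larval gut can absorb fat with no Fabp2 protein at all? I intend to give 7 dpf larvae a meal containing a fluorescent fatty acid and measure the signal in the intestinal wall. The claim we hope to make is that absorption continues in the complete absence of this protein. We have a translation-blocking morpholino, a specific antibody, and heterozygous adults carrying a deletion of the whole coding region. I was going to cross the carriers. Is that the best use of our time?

Yes, cross the carriers. For many short gut experiments at this age there is a quicker route. Ordinary morpholino added to the water at 6 dpf partially knocks down genes in the intestine, so a day in 20 µM oligo, continued through the meal, is a good first approach when you want to know whether lowering a protein changes a response.

Your claim, however, concerns having none of the protein. Soaking leaves some behind, and if the larvae absorbed fat normally, that remainder could be doing the job. You need a null, which I would test as follows.

1. Intercross the heterozygotes. Expect about a quarter of the offspring to be homozygous for the deletion, and collect enough eggs with that in mind. Use several clutches.

2. Raise the siblings together, so that density, water and feeding history are the same for every genotype. Record any deaths or developmental delay.

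3. At 7 dpf, give all the larvae the same labeled meal for the same length of time. Confirm that each has eaten, since an empty gut tells you nothing about absorption.

4. Rinse the larvae and image them with fixed settings. Measure fluorescence in the intestinal wall, keeping it separate from food in the lumen.

5. Genotype each larva after measuring it, which keeps the scoring blind.

6. Use your antibody on genotyped siblings of the same age to confirm that the protein is present in wild-type guts and undetectable in homozygous ones. This also checks for any that persists from the mother.

7. Compare homozygotes with wild-type siblings within each clutch, and report the difference with its confidence interval.

If larvae lacking the protein still take up the fatty acid, you have direct support for your claim. Leave the morpholino in the freezer and set up the cross.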